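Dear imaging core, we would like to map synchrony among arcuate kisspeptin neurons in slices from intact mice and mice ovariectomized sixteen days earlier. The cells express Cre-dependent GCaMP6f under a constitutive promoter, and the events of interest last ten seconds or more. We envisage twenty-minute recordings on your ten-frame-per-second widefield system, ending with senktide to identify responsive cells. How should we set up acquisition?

Synchrony projects usually prompt questions about speed, but ten frames per second is ample for events that slow.

The harder part is fitting two different physiological states into one camera's range. Even with equal expression and little activity, groups can differ in brightness, because a sensor keeps responding to its surroundings between events. Optimizing on either group can then spoil the other.

If we set up on your intact slices, ovariectomized cells could saturate, show little further rise with senktide, and be wrongly discarded. If we did the reverse, intact events could sink into noise, making that network seem less coordinated than it is.

You should expect severalfold higher resting fluorescence after ovariectomy. In these neurons it occurs without an obvious gain in indicator protein or event rate, possibly through altered calcium homeostasis. The size is poorly established, so please bring both groups to a trial session, along with your strongest senktide solution.

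We'll first see whether one setting accommodates both. If it doesn't, we'll lock exposure and gain and adjust the LED to give matching baseline histograms, starting with nine-tenths of the pixels below about 30% of the camera's maximum. Intact slices may need almost full power. We'll measure and note the light delivered, then check peak saturation and bleaching in each group. For your synchrony maps, detect events in ΔF/F0 traces with thresholds scaled to each cell's own noise.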